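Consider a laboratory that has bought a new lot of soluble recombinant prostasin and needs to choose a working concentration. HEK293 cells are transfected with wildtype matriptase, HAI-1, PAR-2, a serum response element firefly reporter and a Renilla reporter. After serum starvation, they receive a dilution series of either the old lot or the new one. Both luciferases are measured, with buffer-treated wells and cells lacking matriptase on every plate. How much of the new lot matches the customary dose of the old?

Before interpreting a response to added prostasin, check which form of matriptase the cells carry. Soluble protein can give a false negative when matriptase cannot undergo activation cleavage. The zymogen-locked mutant R614Q stays at background under this treatment, although it signals about as well as wildtype when active, full-length, membrane-anchored prostasin is coexpressed with HAI-1. Such mutants therefore call for cotransfection.

Here the matriptase is wildtype, which responds to soluble prostasin, so the ordinary dose-response analysis applies.

Divide firefly by Renilla activity in each well. Divide that ratio by the mean ratio of the no-matriptase wells given the same lot and concentration, which accounts for any response independent of the transfected matriptase. Plot the result against log concentration, using the buffer-treated value as the baseline. Then read off the concentration of the new lot that matches the customary response. Compare the rising portions of the curves, because a plateau hides differences in potency. No change of format is needed, and added protein gives the control over dose that this question requires.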